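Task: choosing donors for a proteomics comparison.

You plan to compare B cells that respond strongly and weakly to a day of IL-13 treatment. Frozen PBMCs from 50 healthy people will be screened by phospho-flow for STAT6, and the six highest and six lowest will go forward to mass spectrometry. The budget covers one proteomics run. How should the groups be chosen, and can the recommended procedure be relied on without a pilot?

Likely problem: The high group could include someone whose later response is weak. Occasionally, a donor's B cells show abundant pSTAT6 without inducing CD23 the next day, although primary-cell evidence is limited. Such a donor would blur the contrast you are paying to measure.

Possible cause: In engineered cells, a natural shortened form of IL-13Rα1 reduces CD23 despite similar early pSTAT6. Whether it accounts for such donors is unsettled, and how well their cells survive thawing may also matter.

Action: Add the later readout before assigning anyone to a group.

1. Recover B cells from the thawed PBMCs by negative selection.
2. Plate each sample with and without IL-13 at 20 ng/mL.
3. Read pSTAT6 on a portion after 30 minutes.
4. Stain the rest after one day for viability, CD19 and CD23.
5. Take the CD23-positive percentage of live treated B cells and deduct that of the untreated cells cultured equally long.
6. Plot the result against pSTAT6, and repeat discordant samples to see whether viable cells behave the same way again.

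What needs no pilot: The dose, timing and stains are a workable procedure. You can also rely on the untreated culture as the right baseline, because CD23 on fresh cells differs widely and fades quickly when they are left unstimulated.

What cannot be assumed: Agreement between the readouts has to be checked in your own donors. A small pilot could miss an uncommon mismatch, so build the comparison into the full screen. CD23 induction also hasn't been established as a stable ranking of people, so confirm it in the preparations you send for proteomics.

Decision: If the readouts line up, select the extremes by pSTAT6 as planned. If they reproducibly differ, select by CD23 induction, because the proteomics concerns the response after a day.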